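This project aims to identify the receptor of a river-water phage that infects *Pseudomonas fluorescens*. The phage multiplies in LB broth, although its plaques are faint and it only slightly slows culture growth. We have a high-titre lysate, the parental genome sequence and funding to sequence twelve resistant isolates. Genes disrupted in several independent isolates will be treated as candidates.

**Condition for proceeding.** Selection will begin only once a medium supports clearing of the parent. Cells displaying little receptor can survive without mutating, so LB survivors could waste our sequencing budget.

**Medium choice.** We will inoculate LB and MOPS medium (20 mM acetate, calcium and iron) at 10⁵ CFU/mL, with and without phage at a multiplicity of 1. After 24 hours at 28°C, we will divide infected by uninfected area under the growth curve. A medium with a low ratio and visible clearing will be used for precultures, selection, purification and retesting. If neither qualifies, we will try others.

**Selection.** Ninety wells will each receive 10⁴–10⁵ exponential cells and 10⁸ PFU. With K clear wells and N cells per well, mutant frequency is −ln(K/90)/N. Independent survivors will be streaked three times and retested before sequencing.

**Validation.** Candidates must adsorb poorly, and complementation must restore adsorption and plaquing.

**Uncertainty.** Support comes from few phages, and other laboratories report mixed outcomes. Our comparison will check whether medium matters for this pair.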